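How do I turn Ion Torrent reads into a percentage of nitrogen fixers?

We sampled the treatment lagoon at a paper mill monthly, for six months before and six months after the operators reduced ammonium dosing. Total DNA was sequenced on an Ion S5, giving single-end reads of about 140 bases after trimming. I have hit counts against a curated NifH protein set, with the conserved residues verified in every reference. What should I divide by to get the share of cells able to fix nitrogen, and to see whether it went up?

Divide by universal single-copy genes, but first find out whether your numerator measures nitrogenase. On any instrument, 140 bases encode fewer than 50 amino acids, and a piece that small may come from a protein with another job. Verifying residues establishes only that your references are sound. Where true carriers are scarce, stray matches could inflate a marker as much as tenfold and hide or reverse a change.

1. Add nifD and nifK, which the enzyme also requires. Confirm in reference genomes that the three occur together, and note extra copies.

2. Search for each separately and calculate prevalence = (hits ÷ gene length ÷ mean copies per carrier) ÷ S. Here S is the mean of hits ÷ gene length over several universal single-copy genes.

3. Compare the three within each month. This is the check that matters most. Their ratios should be near one, with counting error and the spread of the single-copy genes as a rough allowance.

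4. List best-hit lineages for each gene, before and after the dosing change. Distrust any group that is plentiful for one subunit and missing for another, and recalculate from groups that all three support.

5. Track down any surplus. Raise the identity threshold, search the doubtful reads against a general protein database, look for reads stacked on one segment, or examine neighboring genes on contigs. A good correction brings the estimates together.

6. Test the change gene by gene, and announce an increase only if all three show it. Two can be wrong together by drawing on the same suspect lineages.

7. If a gap persists, publish every estimate and lean provisionally toward the lower ones with credible taxonomy.

A mismatch does not prove false matches, since thin references can also depress the lowest gene. Let steps 4 and 5 identify the culprit. Even full agreement shows only the capacity to fix nitrogen.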